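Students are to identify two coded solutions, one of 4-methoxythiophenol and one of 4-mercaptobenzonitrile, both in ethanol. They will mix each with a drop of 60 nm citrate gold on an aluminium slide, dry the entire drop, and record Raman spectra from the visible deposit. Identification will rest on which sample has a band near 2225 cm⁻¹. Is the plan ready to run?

Model answer: The samples receive different coatings, and a coating that displaces stabilizing ions can collapse a colloid. On citrate gold, the outcome follows Hammett σp rather than polarity. Electron-withdrawing cyano preserves charge, whereas electron-donating methoxy promotes aggregation. Reporters for dispersed tags are therefore shortlisted by high σp before their spectra are compared.

The methoxy drop may well clump sooner here. To mislead, however, that would have to change the evidence used for identification. Nothing is discarded, both drops end as dried aggregates, and clumping cannot give the methoxy compound a nitrile band. Differences in overall brightness do not enter the answer.

The plan is ready. Students should dry and measure both drops as described, assigning the one with the 2225 cm⁻¹ band to the nitrile.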